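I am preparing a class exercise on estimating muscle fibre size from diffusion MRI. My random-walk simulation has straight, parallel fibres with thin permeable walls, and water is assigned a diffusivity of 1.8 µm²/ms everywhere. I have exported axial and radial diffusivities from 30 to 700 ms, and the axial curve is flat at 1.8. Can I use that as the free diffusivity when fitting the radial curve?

Fix free diffusivity, D0, at 1.8 µm²/ms as you propose. In living muscle, D0 is unknown and axial diffusivity probably overstates it, making fibres appear smaller and more permeable. You assigned D0 yourself, however, and your axial value matches it. Scaling it down by the 0.9 used for human legs would introduce an error and inflate your diameters. Fit the random permeable barrier model to the radial curve for time scale τ and membrane density ζ, calculate diameter as 2√(D0·τ)/ζ, and have the class compare it with your geometry.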